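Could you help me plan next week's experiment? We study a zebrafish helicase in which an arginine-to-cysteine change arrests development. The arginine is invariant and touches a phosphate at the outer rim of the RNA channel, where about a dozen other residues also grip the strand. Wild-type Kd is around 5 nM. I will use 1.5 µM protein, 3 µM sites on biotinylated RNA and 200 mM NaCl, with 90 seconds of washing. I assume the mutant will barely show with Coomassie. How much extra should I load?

Load equal amounts. I would expect the mutant band to look much like wild type, perhaps a little lighter. Labs have had mixed outcomes with such mutants, and the explanation below is plausible but not directly established, so check it with your protein.

1. Start with what is left of the interface. You have removed one rim contact and kept about a dozen. Arrested development says little about how firmly those hold RNA in a tube. I would predict a large loss if the arginine proved to be buried or to read a base, or if the protein misfolded, so inspect the structure and compare melting curves.

2. Compare your concentrations with Kd. The fraction of protein bound is [S − sqrt(S² − 4PR)]/(2P), where P is total protein, R is total sites and S = P + R + Kd. Your mixture gives over 99% at 5 nM, 97% at 50 nM and 78% at 500 nM. You would never see a tenfold affinity loss at this stage. Confirm that your Kd applies in this buffer.

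3. Allow for washing. Ignoring rebinding, the share retained is exp(−koff × t), where koff is the dissociation rate and t is your 90 seconds. An illustrative rate of 0.001 per second leaves 91%, and twice that leaves 84%. It takes a twentyfold increase to reach 17%. Do not count on 200 mM salt to cause that.

4. Measure the difference. Divide each eluate signal by its input, then titrate both proteins against trace RNA in a gel shift. Alternatively, obtain association and dissociation rates by biolayer interferometry. Strong bands alone establish only that both proteins bind.

5. Explore other causes of the arrest. An exposed arginine may also contact another protein, so test known partners. Include a serine substitution to see whether any defect comes from disulfides formed by the new cysteine.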